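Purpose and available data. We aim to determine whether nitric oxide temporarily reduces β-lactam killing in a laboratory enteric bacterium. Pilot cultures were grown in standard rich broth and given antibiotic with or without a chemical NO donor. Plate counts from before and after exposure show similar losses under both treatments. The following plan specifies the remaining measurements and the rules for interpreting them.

Primary comparison. We will test the pilot dose in rich broth and in minimal salts containing 0.4% glucose before considering any increase. Broth alone can conceal substantial protection, apparently because it lets cells preserve proton motive force (PMF), and hence susceptibility, while respiration is inhibited.

Cultures. Cells will be grown and treated in their assigned medium, with density, aeration and dosing matched. Only exponential cultures qualify, since stationary cells may escape killing regardless of treatment.

Arms. Each medium will have six: no addition, donor, antibiotic, donor plus antibiotic, CCCP, and CCCP plus antibiotic. The uncoupler CCCP, initially about 50 µM, is the positive control and should protect even in broth. Donor and CCCP must each be nonlethal alone. Bactericidal NO falls outside this plan because it can synergize with the antibiotic.

Endpoint. We will compute S = final CFU / initial CFU, then protection = log10(S for donor plus antibiotic / S for antibiotic). A value of 1 means tenfold better survival. Substantial killing by antibiotic alone is required in both media.

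Membrane potential. Following roughly 15 minutes with NO, cells will be assayed with 1 µM DiSC3(5) in buffer containing amino acids for broth cultures or glucose for minimal cultures. Fluorescence increases will be scaled between each medium's untreated and depolarized references, as modest depolarization need not protect.

Decision rules. Larger depolarization and protection in minimal medium will be reported as medium-dependent tolerance. Protection by CCCP alone will suggest insufficient PMF loss and prompt checks of dose, donor decay and detoxification. Killing despite strong, sustained depolarization will count against the mechanism. All conclusions will state the medium.

Limitations. Support comes from lightly replicated imipenem work in E. coli and Salmonella, with potential compared only in the latter. The dye omits the pH gradient. Unequal NO exposure and growth arrest remain alternative explanations, so growth will be recorded throughout.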